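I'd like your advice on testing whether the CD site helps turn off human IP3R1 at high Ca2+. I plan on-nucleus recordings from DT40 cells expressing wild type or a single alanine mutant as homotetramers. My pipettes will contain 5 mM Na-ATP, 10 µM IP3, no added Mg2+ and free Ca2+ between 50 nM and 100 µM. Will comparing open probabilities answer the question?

Drop Na-ATP to 100 µM for your main comparison, and use 1 µM IP3. At 5 mM, a CD-site mutant with impaired inhibition can pass for wild type, and your higher IP3 won't reveal it. Keep the wide Ca2+ range, rechecking free Ca2+ in the new solutions, and put several points above 10 µM, where the genotypes can separate. Retain 5 mM ATP as a companion series with its own wild-type control. Judge the site by whether the mutant stays more active as wild type shuts down at 100 µM ATP.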